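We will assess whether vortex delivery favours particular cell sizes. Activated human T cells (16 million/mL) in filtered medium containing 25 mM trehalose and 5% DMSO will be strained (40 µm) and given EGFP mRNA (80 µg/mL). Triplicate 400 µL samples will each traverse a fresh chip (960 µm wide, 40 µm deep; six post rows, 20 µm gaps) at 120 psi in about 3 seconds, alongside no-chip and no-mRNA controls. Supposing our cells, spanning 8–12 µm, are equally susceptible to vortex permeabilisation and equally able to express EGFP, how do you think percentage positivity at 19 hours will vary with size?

A cell first waits in medium containing mRNA, trehalose and DMSO, adjusting its volume modestly. It then enters the chip at roughly 3.5 m/s, crosses the posts in around a millisecond or less, and is briefly permeabilised. It reseals over seconds to minutes and has ample time to express EGFP by 19 hours.

Squeezing could favour large cells if debris narrowed the gaps. However, even a 12 µm cell has 8 µm of clearance, so gaps carrying much of the flow would have to lose about half their width. Filtered medium, strained cells, fresh chips and three-second runs make that unlikely, even with 6.4 million cells per sample. A partly blocked gap would also divert flow to its open neighbours.

Size could alternatively affect which streamlines a cell follows. Yet these cells are nearly neutrally buoyant, differ only 1.5-fold in diameter and all cross six rows of wakes, so no size class is likely to escape exposure. During recovery, growth and division will blur the original size classes, but will not readily create a trend from equal delivery.

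Under the stated assumptions, percentage positivity should be approximately flat across 8–12 µm. Larger cells may be brighter and more autofluorescent, so the positive threshold should come from size-matched no-mRNA controls.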